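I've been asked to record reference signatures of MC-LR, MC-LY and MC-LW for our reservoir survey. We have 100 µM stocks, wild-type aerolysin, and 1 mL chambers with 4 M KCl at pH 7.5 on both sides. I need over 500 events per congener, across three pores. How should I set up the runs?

My instinct is to add plenty and finish early, but that would mean trying hydrophobic compounds only at high loading, where their signal can shrink. Soap-like molecules do this in fluorescent assays of binding to bacterial lipids: the reading peaks and then falls, probably because clusters trap and dim the dye.

What I stand to lose is readable blockades, and I could mistake that for poor capture. Aerolysin actually captures microcystins efficiently and keeps them for up to hundreds of milliseconds. A surplus causes two-level blockades that often won't clear, possibly from sticking or double entry.

I'll make 5 µM intermediates and add 10 µL of MC-LR to cis, for about 50 nM, or 5 µL of MC-LY or MC-LW, for about 25 nM. I'll use 160 mV throughout, since those two linger at 100 mV. If events are scarce, I'll inspect the trace, diluting if they step or stick and recording longer if they're clean.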